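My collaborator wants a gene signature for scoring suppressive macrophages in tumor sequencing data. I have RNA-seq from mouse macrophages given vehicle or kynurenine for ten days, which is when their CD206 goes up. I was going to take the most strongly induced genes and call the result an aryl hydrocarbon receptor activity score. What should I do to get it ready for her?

First, repeat the culture with kynurenine breakdown blocked by UPF648, a kynurenine 3-monooxygenase inhibitor. Give blocked and unblocked cells vehicle, kynurenine or equally concentrated quinolinate, and measure quinolinate to establish that inhibition worked.

Your genes may be reporting quinolinate that the macrophages produced, which is thought to induce CD206 through NMDA receptors, Foxo1 and PPARγ. Ranking by fold change cannot reveal this. Genes whose induction disappears with the inhibitor and returns with quinolinate belong in a quinolinate-response score. Attach a receptor's name only after showing that the genes depend on it.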